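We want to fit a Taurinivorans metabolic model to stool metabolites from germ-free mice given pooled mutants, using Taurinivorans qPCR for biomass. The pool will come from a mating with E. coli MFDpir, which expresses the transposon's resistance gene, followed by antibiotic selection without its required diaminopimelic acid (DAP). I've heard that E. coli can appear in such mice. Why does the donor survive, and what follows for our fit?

E. coli DNA can indeed appear in stool with Bilophila wadsworthia libraries made using MFDpir, and Taurinivorans might be affected too. Donor survival is an inference, though the best one, as stray E. coli from elsewhere would give a similar signal.

Follow the sample through. The donor resists the antibiotic, so only DAP deprivation opposes it. Any cells that endured this could be scraped up and dosed. Net microbial production of a metabolite would then be

P = qT × NT + qE × NE,

where q is the rate per cell and N is the load of Taurinivorans (T) or E. coli (E). Your qPCR sees only NT, so the fitted rate becomes qT + qE × NE/NT. That error could be negligible or large.

Hence you need NE. Multiply the E. coli fraction from stool shotgun profiling by the total flow cytometry count. Since DNA does not prove viability, also plate inoculum and stool aerobically, with and without DAP, beside a donor control, and test colonies for pir.

If E. coli is undetected, fit the model and quote the detection limit. If present, label the data a mixed exposure and fit to a repeat with verified donor-free mutants.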